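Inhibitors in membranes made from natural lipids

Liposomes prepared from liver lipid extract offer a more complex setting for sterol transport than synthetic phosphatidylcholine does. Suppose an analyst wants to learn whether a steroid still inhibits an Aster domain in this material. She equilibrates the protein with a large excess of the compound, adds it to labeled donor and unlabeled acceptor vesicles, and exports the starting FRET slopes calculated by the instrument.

Transfer curves from steroid-saturated Aster domains tend to be S-shaped, with a quiet phase that grows with dose and then a rapid decline. Starting slopes therefore make a partial inhibitor look nearly total.

Instead, let the vesicles take up compound for two minutes, and finish with protein. The quiet phase should largely disappear, while overall inhibition stays partial under both protocols. From undelayed curves, compute 1 − v(compound)/v(control), with each initial slope corrected for protein-free change. Membrane uptake is an inference, so test both protocols with your extract and lengthen the vesicle incubation if a delay remains.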